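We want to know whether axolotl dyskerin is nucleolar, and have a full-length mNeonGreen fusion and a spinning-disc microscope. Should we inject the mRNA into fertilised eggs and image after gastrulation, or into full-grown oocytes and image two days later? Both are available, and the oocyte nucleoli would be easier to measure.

Your options differ in whether the label arrives before or after the structure is built. A finished assembly may have few vacancies, and if its occupants seldom leave, a newcomer stays outside even though it belongs there. Your oocytes made their nucleoli long before any injection, so they could lead you to call a resident protein nucleoplasmic.

In Xenopus oocytes, tagged dyskerin shows no detectable nucleolar accumulation although its partners Gar1 and Nhp2 do, probably because its sites are filled and turn over slowly. It does accumulate in embryos. For axolotl this is only a suspicion, but I would start with the eggs. Titrate to the lowest visible dose, include tagged fibrillarin, and image once nucleoli have formed. If you also try oocytes, use the same construct: enrichment in embryos alone would show that the oocyte result was a false negative.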